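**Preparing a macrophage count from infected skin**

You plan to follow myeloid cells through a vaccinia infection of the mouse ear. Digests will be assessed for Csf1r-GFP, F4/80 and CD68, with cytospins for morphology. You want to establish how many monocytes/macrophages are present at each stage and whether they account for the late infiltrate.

**Problem:** These features also capture Ly6G+ cells. On day 5 of infection with at least one vaccinia strain, Ly6C+Ly6G+ cells express the reporter and stain more brightly for F4/80 and CD68 than CD11b- cells do. Preparations enriched for them appear predominantly mononuclear. Late arrival is no guide either, because they accumulate after monocytes and form the largest GFP+ group once day 7 has passed. A combined count conceals that switch.

**Procedure:** The essential change is to separate the subsets before interpreting any macrophage marker.

1. Schedule harvests that include day 5 and continue into the second week.
2. Stain with a fixable viability dye and antibodies to CD11b, CD19, CD90, NK1.1, F4/80, Ly6C and Ly6G. Use clone 1A8, because the Gr-1 antibody recognises both Ly6G and Ly6C.
3. Fix and permeabilise for CD68, confirming that GFP survives the treatment.
4. Set the F4/80 and CD68 boundaries with fluorescence-minus-one and isotype controls.
5. Select live CD11b+ singlets negative for CD19, CD90 and NK1.1. Do not require GFP, or you will miss the reporter-negative CD11b+ cells that gather from day 7.
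6. Plot Ly6C against Ly6G. Count Ly6C+Ly6G- and Ly6C+Ly6G+ cells, then examine GFP, F4/80 and CD68 in each.
7. Draw your original macrophage gate as well. Divide its live Ly6G+ events by all its live events. Repeat this at every harvest, since the complete set of shared features is established for day 5 only.

**Naming:** Use "Ly6C+Ly6G+ cells". Staining does not settle whether they are neutrophils, and a claim about their ancestry requires fate mapping or cell transfer.

**Decision:** Where Ly6G+ cells are scarce in the original gate, keep that time point's count. Where they are common, replace it with separate counts for the two subsets.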